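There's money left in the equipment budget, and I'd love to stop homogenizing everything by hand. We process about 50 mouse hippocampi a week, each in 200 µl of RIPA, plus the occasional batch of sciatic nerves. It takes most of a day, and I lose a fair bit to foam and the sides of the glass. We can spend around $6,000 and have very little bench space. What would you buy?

I'd buy a compact bead mill that takes 24 tubes. My first quote would be for a Next Advance Bullet Blender, which suits small volumes in microcentrifuge tubes. A basic model should fit your budget, though check current prices. Fifty hippocampi should then take about an hour plus incubation and spinning, with no glass to wash.

Here is where I'd start:

1. Add 200 µl of cold RIPA with inhibitors and roughly one tissue volume of 0.5 mm zirconium oxide beads, using the manufacturer's recommended tubes. Extra beads trap lysate.
2. Run at medium to high speed for two or three one-minute bursts, with ice in between.
3. Leave on ice for 20 minutes, then spin at about 14,000 g for 15 minutes at 4°C, which also collapses most foam.
4. For sciatic nerve, mince or crush it frozen first, then use larger stainless steel beads and extra cycles, because the collagen sheath resists disruption.

If foam remains a nuisance, homogenize in detergent-free buffer and add concentrated detergents afterward. Buying loose beads keeps running costs well below those of prefilled tubes.

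If nerves become a large part of your work, a more forceful mill such as a Precellys or Bead Ruptor is better, although the 24-place versions may mean buying refurbished. A small probe sonicator is excellent for hippocampus and shears DNA, but handles one sample at a time and struggles with nerve. A cordless pestle motor costs a few hundred dollars and fits in a drawer, making it a useful backup. Keep the glass homogenizer for synaptosomes or intact nuclei.

Ask for a demo before ordering, and compare one hippocampus by machine with the other by hand from the same few mice. Check recovered volume, protein yield and your most delicate target on a blot, and try a nerve too. Switch between studies, since extraction efficiency may change.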